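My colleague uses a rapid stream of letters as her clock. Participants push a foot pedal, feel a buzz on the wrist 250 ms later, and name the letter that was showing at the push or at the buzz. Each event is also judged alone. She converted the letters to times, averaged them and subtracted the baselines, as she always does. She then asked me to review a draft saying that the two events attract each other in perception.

People who experience two events sometimes report the wrong one, whatever the clock looks like. Each mean then moves inward by about the slip rate times the delay, so her averages cannot establish attraction.

I advised returning to each participant's untrimmed trials. She should build two normal distributions from the baselines, placed on one timeline, and model reports as coming from the unrequested event with fitted probability p. She should compare this mixture by AIC with a baseline-only null and causal-inference models of perceptual integration. Until then, the draft can claim at most that reports shifted.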